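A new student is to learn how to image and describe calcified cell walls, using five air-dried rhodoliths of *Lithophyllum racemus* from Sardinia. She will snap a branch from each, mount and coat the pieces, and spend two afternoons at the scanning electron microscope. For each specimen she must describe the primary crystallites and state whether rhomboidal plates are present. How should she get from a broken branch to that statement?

The usual approach scores the epithallus and the meristem beneath it, but unclear shapes there can be mistaken for absence from the whole specimen.

Consider what produces each image. First, the fracture exposes a wall layer, so she needs the outer crystallites parallel to the membrane, rather than the inner radial rods. Second, it sets an angle. Plates resemble rods edge-on, so she needs face-on views.

Third, it passes through a particular tissue. In Mediterranean *L. racemus* and *L. pseudoracemus*, one specimen shows regular rhomboids in the basal hypothallus but irregular shapes in the perithallus and often the epithallus. A picture therefore describes only its own tissue.

Labs differ in their results on this, so she should photograph walls between filaments in all three tissues, on one fracture at one magnification per specimen. With tissue labels hidden, she can then tally how often each gives clear rhomboids.

The working rule follows. She accepts clear rhomboids in the usual walls. Otherwise, before writing "absent", she tries the hypothallus, looking for prostrate cells covering an old reproductive chamber.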